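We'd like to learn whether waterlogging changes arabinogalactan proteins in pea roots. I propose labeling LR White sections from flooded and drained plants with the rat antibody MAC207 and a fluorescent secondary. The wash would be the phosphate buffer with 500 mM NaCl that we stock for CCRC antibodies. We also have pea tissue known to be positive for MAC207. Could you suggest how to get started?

Begin with your wash. At 500 mM NaCl, the related rat LM and JIM antibodies bind less consistently on Arabidopsis LR White sections. That may not carry over to MAC207 in pea, but if so affected, your labeling could falsely suggest a flooding response.

Label adjacent positive sections at 500 and 100 mM NaCl, about three slides apiece, with no-primary controls and otherwise matched conditions. For the latter, try 10 mM potassium phosphate, pH 7.2, as the base for washes and secondary dilution. Repeat another day.

If both work reliably, keep yours. If lower salt improves specific signal or repeatability, use it for both treatments.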